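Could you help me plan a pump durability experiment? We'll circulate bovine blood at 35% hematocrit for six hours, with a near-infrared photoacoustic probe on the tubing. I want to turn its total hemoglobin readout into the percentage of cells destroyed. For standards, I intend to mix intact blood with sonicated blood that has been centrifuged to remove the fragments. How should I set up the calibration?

Test lysate with the fragments left in first, because your loop discards nothing. In concentrated human suspensions, spun lysate lowers apparent hemoglobin about one for one. That isn't established for bovine blood, and the spin may itself remove hemoglobin, so your proposed curve could understate pump damage.

1. Freeze-thaw some of your blood, confirm lysis under the microscope and keep all of it.
2. Mix 30 parts with 70 parts intact blood. Also prepare an unlysed control and a 30:70 saline dilution.
3. Verify that the lysate mixture and control contain equal hemoglobin, using an assay that lyses all cells.
4. Compare amplitudes, normalized to fluence and gain, in three preparations at matched oxygenation, temperature, stirring and geometry. Saline must clearly reduce the signal for the comparison to count.

If the lysate also reduces it, stop treating the readout as total hemoglobin. Try a curve from unspun standards, an unproven approach that you must validate against free hemoglobin in pumped samples. If only saline reduces it, measure pump damage from supernatant free hemoglobin.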